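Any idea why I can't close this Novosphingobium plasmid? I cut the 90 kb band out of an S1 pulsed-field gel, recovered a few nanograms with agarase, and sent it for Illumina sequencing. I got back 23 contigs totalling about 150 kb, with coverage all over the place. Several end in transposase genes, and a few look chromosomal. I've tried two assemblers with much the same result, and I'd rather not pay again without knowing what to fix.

The likeliest obstacle is repeated insertion sequences that are longer than your Illumina fragments can span. Contigs ending in transposase genes are the classic sign, and neither another assembler nor more short reads will fix it.

The gel slice probably added two problems. Broken chromosomal DNA migrates with the band, explaining some of the extra 60 kb, and amplifying a few nanograms makes coverage uneven. A second plasmid of similar size is also possible, as Novosphingobium often carries several.

I'd skip the band and send total genomic DNA for Nanopore sequencing. Extract a few micrograms gently from a fresh culture, without vortexing, and ask for about 50 to 100 times genome coverage with plenty of reads above 10 kb. Assemble with Flye, then check for a circular contig near 90 kb with reads spanning the join. Your Illumina reads can help polish it where their coverage is good.

Before paying, open your existing assembly graph in Bandage and BLAST the contigs. Several paths converging on transposase nodes would confirm the repeat problem, and two distinct sets of replication and partition genes would hint at a second plasmid. If only a few joins are ambiguous, you could close them by PCR and Sanger sequencing, placing outward-facing primers in unique sequence beyond the repeats. With more than a handful, long reads will usually be cheaper.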